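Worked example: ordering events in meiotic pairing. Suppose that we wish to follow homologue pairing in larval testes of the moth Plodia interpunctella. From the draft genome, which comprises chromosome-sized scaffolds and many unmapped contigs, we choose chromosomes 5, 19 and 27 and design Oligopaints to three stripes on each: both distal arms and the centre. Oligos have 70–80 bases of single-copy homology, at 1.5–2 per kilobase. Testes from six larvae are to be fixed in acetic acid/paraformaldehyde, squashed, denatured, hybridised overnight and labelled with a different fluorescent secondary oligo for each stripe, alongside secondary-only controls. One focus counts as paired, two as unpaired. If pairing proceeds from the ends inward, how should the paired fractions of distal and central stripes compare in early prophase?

Each nucleus begins with two copies of every stripe. While the homologous regions are apart we see two foci, and when they come together we see one. If pairing starts at the ends and moves inward, a chromosome passes through three states: all stripes unpaired, one or both distal stripes paired with the centre still open, and all stripes paired. Early prophase will contain many chromosomes in the middle state.

This reasoning assumes that the stripes lie where the draft genome says they do. Could assembly errors mislead us? Missing sequence would usually just dim a stripe or place it somewhat short of the true end, leaving it still well distal to the centre. To reverse the comparison, a large misjoin would have to exchange terminal and central sequence, and similar errors would have to affect several independently assembled chromosomes. That is unlikely with chromosome-sized scaffolds. Such errors would also show in the slides we are already making, because the three colours should lie in the designed order along a single pachytene bivalent. Single-copy oligos assigned to the wrong chromosome would give a detached signal. The draft is therefore adequate for this question.

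We can score each stripe in nuclei of the same stage and compare the fractions within each of the six larvae. The two ends need not pair simultaneously, so one distal stripe may lead the other. Nuclei with a paired end and an unpaired centre should be common, whereas those with only the centre paired should be rare. Before pairing begins all fractions will be low, and by pachytene all will approach 100%, so the difference is confined to the interval between.

**In early prophase, the distal stripes should have higher paired fractions than the central stripe on chromosomes 5, 19 and 27, with the centres catching up later.**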